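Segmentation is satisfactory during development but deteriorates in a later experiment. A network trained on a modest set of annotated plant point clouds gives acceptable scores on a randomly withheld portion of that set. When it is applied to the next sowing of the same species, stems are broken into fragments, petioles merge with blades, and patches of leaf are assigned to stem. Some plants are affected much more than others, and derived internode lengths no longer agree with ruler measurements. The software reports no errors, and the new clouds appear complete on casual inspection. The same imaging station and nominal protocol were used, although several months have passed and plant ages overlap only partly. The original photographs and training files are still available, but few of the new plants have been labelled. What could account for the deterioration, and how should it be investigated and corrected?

The likeliest cause is that the new plants fall outside the ages and shapes used in training. The development score may also have been optimistic, if the random split put scans of the same plant on both sides. Next comes drift in lighting, focus or calibration, which can damage thin stems in clouds that look complete, followed by changed preprocessing.

Start by running a few old photograph sets through today's whole pipeline. If their results have worsened, restore the earlier software and settings, particularly scale, orientation and downsampling. Check the split for shared plants too.

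Then label about ten new plants, covering good and bad cases across ages. Failure mainly outside the training ages points to coverage. Larger plants also get sparser stems when sampled to a fixed point count, which fixed spacing and overlapping blocks will remedy. If matching ages fail too, compare old and new photographs and stem cross-sections. Gaps or doubled surfaces call for recalibration and reconstruction, while a colour shift calls for colour correction. If the clouds are equally good, suspect seasonal differences in growth.

Once any imaging fault is fixed, correct predictions on another 10 to 20 varied plants and fine-tune on old and new together, with scale, density and colour augmentation. If the network overfits and takes colour and normals as inputs, try jittering only the training coordinates, with standard deviations from zero to about 12% of plant height. Noise heavy enough to blur organs may help where scanner-sized noise does little, so choose by stem IoU on separate validation plants. Judge the result on the first ten, using stem IoU and ruler internode lengths. If internodes still disagree despite good labels, inspect node detection and mark nodes manually meanwhile. In future, hold out a whole sowing for testing.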